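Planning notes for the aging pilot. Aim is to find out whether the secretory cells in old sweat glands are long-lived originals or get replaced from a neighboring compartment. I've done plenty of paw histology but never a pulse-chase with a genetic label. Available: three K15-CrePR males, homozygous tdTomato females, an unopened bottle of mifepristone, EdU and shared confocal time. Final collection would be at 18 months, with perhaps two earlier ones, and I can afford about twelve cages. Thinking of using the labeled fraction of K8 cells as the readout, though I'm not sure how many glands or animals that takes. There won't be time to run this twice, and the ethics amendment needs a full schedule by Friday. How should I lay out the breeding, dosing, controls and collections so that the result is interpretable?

Label pups daily from postnatal day 5 to 9 (P5 to P9), then compare the tomato+ fraction of K8 cells at baseline, 9 and 18 months of age. K15-CrePR appears luminal-selective in that window, whereas adult induction also labels myoepithelial cells, and replacement from labeled neighbors would be invisible. The window may not hold in every lab, so make the long chase conditional on a specificity check. List K8-CreER or K18-CreER as a fallback in the amendment.

Set up three trios. All pups will carry tdTomato and half should inherit Cre from hemizygous sires, so allow about 100 pups and three to four months. Pilot a weight-adjusted pup dose of mifepristone in oil, requesting a dose range, and examine four Cre-positive mice at P22. Dose whole litters, housed away from pregnant females, since it terminates pregnancy. Proceed if labeling is substantial, consistent and essentially absent from myoepithelium and ducts. Otherwise, lower the dose or change drivers. Two adults given 1 to 2 mg intraperitoneally daily for five days should show that you can detect labeling in both layers.

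Induce the main cohort at P5 to P9 and collect the baseline at twelve weeks, so gland growth isn't mistaken for replacement. Allocate eight mice to baseline, eight to 9 months and twelve to 18 months to cover losses, balancing sex and litter. Add three Cre-positive vehicle controls per collection, from separately housed litters, to measure leak, plus two Cre-negative staining controls. That fits about ten cages once breeding ends.

Count roughly 500 K8 cells across at least 20 coils per mouse, blind, from the same pads, with SMA on adjacent sections. The mouse is your replicate. Eight per group detects about a 15 percentage point drop if the standard deviation is 10, so check that against your pilot. Fix identically and bank the spare paws.

A falling fraction suggests replacement from unlabeled cells, although these could be other luminal cells. A stable fraction fits either longevity or self-renewal, so give EdU for a week before each collection (50 mg/kg daily), with intestine as a positive control. Stable labeling with negligible EdU and no growth of labeled clusters supports long-lived originals. Image tomato before the click reaction or recover it with anti-RFP, because copper can quench it.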